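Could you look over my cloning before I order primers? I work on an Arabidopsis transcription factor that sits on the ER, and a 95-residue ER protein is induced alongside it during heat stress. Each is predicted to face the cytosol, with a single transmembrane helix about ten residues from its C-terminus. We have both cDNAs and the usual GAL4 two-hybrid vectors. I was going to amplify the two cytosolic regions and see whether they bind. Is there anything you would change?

Yes, make the full-length proteins your main test. Tail-anchored ER proteins can interact selectively in ordinary GAL4 two-hybrid, and cutting off the helix can erase the signal, because that region may bind or position the partner. Clone each through its native stop codon, with GAL4 at the N-terminus, as both bait and prey. Alongside, test versions ending just before the helix, replacing one partner at a time and then both. Include empty vectors and an unrelated ER tail-anchored protein to detect stickiness. The evidence covers few proteins, so let this comparison show whether yours need their anchors.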